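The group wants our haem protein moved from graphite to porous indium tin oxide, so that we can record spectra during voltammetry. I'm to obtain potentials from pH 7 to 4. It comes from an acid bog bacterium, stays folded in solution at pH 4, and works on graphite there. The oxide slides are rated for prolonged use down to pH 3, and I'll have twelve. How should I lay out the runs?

Anyone would wonder about acid etching the oxide, but we're staying within the slides' rating.

I'm less comfortable about inheriting a pH range from other surroundings. A protein's tolerance can depend on what it is touching. Adsorption may strain it enough that a normally harmless change in charge leaves it lastingly inactive, though that explanation is only probable.

The oxide is a new contact for this protein, and neither the bog, the solution fold nor the graphite vouches for it. It may be fine. If it isn't, an early visit to pH 4 would spoil everything measured afterwards on that slide. The slide might even stay coloured, and I could mistake spectra of altered protein for a natural acid form.

I'll assume that an acid step may be irreversible until I've measured the range on this material. The essential spectra and potentials come first, at pH 7, once the wave is steady. Six fresh slides will then cover 6.5 to 4 in half units, mildest first, each starting and finishing at 7. For each I'll calculate final over initial baseline-subtracted peak area, and compare it with a slide given identical swaps at 7, which allows for ordinary wash-off. If a wave collapses and stays lost, I'll retire that slide, take no potential from it, and quote the last pH with normal recovery as our limit on the oxide.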